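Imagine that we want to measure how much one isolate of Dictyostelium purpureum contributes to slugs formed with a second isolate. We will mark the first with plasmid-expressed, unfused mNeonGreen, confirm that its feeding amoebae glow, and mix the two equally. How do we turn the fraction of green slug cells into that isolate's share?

Let p be the isolate's true share and v the fraction of its cells still visible. The green fraction is g = pv, so p = g/v.

Equating g with p assumes that v is one. Yet this marker can largely vanish by the slug stage in D. discoideum Ax4, with outcomes differing by lab, which is reason to measure v in your species.

Image growing cells and about ten unmixed, labeled slugs at constant settings, subtracting untransformed background. If v stays high, calculate g/v. If it collapses, try Achilles first and remeasure v before mixing.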